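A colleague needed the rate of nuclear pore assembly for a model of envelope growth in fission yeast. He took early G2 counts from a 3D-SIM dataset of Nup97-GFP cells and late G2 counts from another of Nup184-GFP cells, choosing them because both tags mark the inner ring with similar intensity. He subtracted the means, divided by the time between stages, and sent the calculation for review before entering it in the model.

Different tagged nucleoporins yield reproducibly different pore counts, even at equal intensity within one subcomplex. This subtraction therefore mixes assembly with an unknown marker offset. Image both stages with Nup97-GFP in each of several independent experiments, and divide late counts by that experiment's early mean. Subtract one from the mean ratio and divide by elapsed time to obtain the average fractional increase per minute. To confirm it with Nup184-GFP, measure that marker's own early baseline alongside and compare ratios. Any rate in pores per minute needs an undercounting correction and its marker stated.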